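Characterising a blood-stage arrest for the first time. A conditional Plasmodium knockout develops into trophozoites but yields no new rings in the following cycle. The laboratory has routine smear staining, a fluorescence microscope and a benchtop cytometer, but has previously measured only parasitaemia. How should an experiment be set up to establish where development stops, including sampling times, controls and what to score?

Run a synchronised time course of induced and mock-treated parasites, taking Giemsa smears and cytometry samples together. Assuming P. falciparum and DiCre, let purified schizonts invade for two to three hours, treat with sorbitol and split the rings at 1 to 2% parasitaemia into rapamycin (typically 10 to 100 nM) or DMSO. Include rapamycin-treated parental parasites, confirm excision by PCR and, ideally, protein loss, and run three independent experiments.

Sample at 24, 32, 40, 44, 48, 52 and 72 hours after invasion, the last to distinguish delay from arrest. Scale these for other species. Two cultures staggered by 12 hours reduce night work.

On coded smears, classify 100 to 200 parasites as rings, trophozoites, unsegmented schizonts, segmented schizonts or pyknotic forms. Count Giemsa nuclei and Hoechst foci separately in 50 to 100 each, since an undivided nucleus may hold several segregated chromosome sets. The counts should roughly agree in segmented controls. Measure parasitaemia and DNA content with SYBR Green, using rings as the one-genome reference.

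Low DNA content indicates a growth or replication block. With normal content, few foci suggest impaired chromosome segregation, while many foci but few Giemsa nuclei suggest failed nuclear division. Giemsa can merge crowded nuclei, so image the nuclear envelope before concluding that division failed or finished. Normal counts by both stains without distinct merozoites point to segmentation, persistent segmented schizonts to egress, and rupture without rings to invasion.

For a fair comparison of mature schizonts, hold an aliquot of each culture in 1 µM compound 2 from 44 to 48 hours to prevent egress. Freeze spare unstained smears throughout, so that MSP1 or GAP45 staining can follow without another time course.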